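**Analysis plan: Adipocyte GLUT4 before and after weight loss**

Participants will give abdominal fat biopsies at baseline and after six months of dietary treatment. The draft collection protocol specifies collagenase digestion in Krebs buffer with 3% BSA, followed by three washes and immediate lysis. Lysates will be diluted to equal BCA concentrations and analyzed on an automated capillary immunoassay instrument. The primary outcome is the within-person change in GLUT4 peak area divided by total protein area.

A quick reading could mistake differences in leftover albumin for a dietary effect. BSA persists despite washing and enters both BCA and capillary totals, so an albumin fraction f multiplies the true ratio by (1 − f). Antibody binding to albumin may also add a peak near GLUT4.

We will therefore amend the protocol to exclude BSA from digestion onward at both visits. Because little evidence exists on recovery without it, we will first divide one biopsy between the two recipes, compare yields and assay for BSA. Peaks that track albumin will not be scored as GLUT4.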